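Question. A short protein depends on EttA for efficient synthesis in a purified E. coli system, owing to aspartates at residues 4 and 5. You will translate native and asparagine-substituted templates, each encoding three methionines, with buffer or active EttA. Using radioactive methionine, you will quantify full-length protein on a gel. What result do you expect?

Model answer. Unequal labelling is the obvious worry, but both products contain the same number of methionines.

Comparing bands with and without a factor can also mislead if the band requires something beyond the activity of interest. Ribosomal RNA breakage, for example, misses bystander damage by one Cas13d enzyme, possibly because it cuts other RNAs instead. Likewise, a toeprint requires a ribosome to stay at the obstacle, and can miss EttA sites, probably through drop-off.

Here, however, the band is finished protein, so nothing needs to remain at the motif. A ribosome that stays stalled and one that falls off both fail to make product. The planned comparison is therefore sufficient. I expect EttA to strengthen the native band, and to make much less difference to the asparagine version.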